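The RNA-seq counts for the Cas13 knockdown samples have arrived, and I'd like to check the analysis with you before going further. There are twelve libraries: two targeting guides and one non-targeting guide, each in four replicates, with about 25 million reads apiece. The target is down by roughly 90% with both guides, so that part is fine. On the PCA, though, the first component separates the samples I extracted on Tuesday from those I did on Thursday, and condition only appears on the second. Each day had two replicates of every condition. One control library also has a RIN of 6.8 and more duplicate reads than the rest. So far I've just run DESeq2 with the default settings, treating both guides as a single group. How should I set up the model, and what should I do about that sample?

Add extraction day to the model, keep the guides separate, and keep that control for now. Because conditions are balanced across days, the batch effect can be estimated without confounding the knockdown.

- Use `design = ~ day + guide` on raw counts, with both as factors and non-targeting as the reference. Keep genes with at least 10 counts in four samples.

- Contrast each guide with the control at an FDR of 0.05, and use `lfcShrink` for ranking. Trust genes that move similarly with both guides, since pooling can disguise off-target effects. Plot the two sets of fold changes against each other as well as overlapping the lists.

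- Redraw the PCA after `vst` and limma's `removeBatchEffect`, preserving guide in its design. Use those corrected values only for plots.

- A RIN of 6.8 is usually workable. Compare that library's mapping rate, genes detected, 3′ bias and Cook's distances with the others. Don't remove duplicates unless you have UMIs.

Drop the sample only if it has clearly poor QC and remains an outlier after accounting for day. Three controls still leave a valid design. Either way, run the analysis with and without it and report whether the conclusions change.

With knockdown this strong, also check for Cas13 collateral activity, which both guides could share. Confirm key hits with siRNA or CRISPRi, particularly if stress-response genes dominate.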